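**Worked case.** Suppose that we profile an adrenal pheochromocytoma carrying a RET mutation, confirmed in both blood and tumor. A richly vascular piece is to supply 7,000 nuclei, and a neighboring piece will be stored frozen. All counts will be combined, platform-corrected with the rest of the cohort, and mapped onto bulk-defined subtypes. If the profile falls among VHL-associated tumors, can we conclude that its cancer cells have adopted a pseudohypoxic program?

**Solution.** A genotyping error is the natural first thought, but two concordant specimens make it unlikely.

Consider what is being compared: one measurement made on intact material, and another assembled from the units recovered from it. The two need not weight their constituents alike. Pieces differ, some units are lost more readily, and each carries its own amount of signal. Closeness between such measurements may therefore reflect composition.

In this case, endothelial cells and pericytes may supply many of the nuclei, and VHL-associated reference tumors are themselves highly vascular. Shared vessel transcripts could bring the two together, and we would credit the cancer cells with a program they lack. Skewed representation is probably behind such misplacements, although the cause is unproven and laboratories differ on whether pooling does harm. The proposed conclusion does not yet follow.

The primary profile should contain only neoplastic nuclei, even when the reference contains everything. Find them through chromaffin markers together with inferred copy-number changes, and omit vascular, other stromal, immune, cortical and sustentacular cells. Sum the raw counts, do likewise across the cohort, and repeat normalization, correction and projection. Then check the call against subtype markers and bulk RNA from the stored piece. A return to the RET-associated group would point to admixture. Only if the neoplastic profile stays among the VHL tumors is pseudohypoxia worth pursuing.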